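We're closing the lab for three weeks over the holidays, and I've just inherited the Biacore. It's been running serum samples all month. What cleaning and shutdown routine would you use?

I'd run Desorb and Sanitize, then the full shutdown procedure. Serum leaves protein deposits that encourage microbial growth, and three weeks exceeds the standby period of most models. Allow about half a day, and follow your model's prompts for volumes and concentrations.

1. Remove the assay chip and dock a maintenance chip, because the cleaning solutions destroy ligand surfaces. You can store the assay chip in buffer at 4 °C, but retest it before use.

2. Replace the running buffer with filtered ultrapure water and prime.

3. Run Desorb and Sanitize from the maintenance tools. This normally uses 0.5% SDS, then 50 mM glycine at pH 9.5, followed by dilute hypochlorite. Keep the SDS at room temperature so it doesn't precipitate, and dilute the disinfectant freshly as the manual specifies. Include every buffer inlet that has been used.

4. Complete all the rinses. If possible, clean a day early and leave it on standby in water overnight to clear residues.

5. Run System Check with the specified chip and solutions, and save the report. This gives you a reference and time to book service if needed.

6. Run Shutdown, which typically uses water and 70% ethanol before emptying the lines. Undock the chip and release the pump tubing clamp if instructed, then power off.

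7. Remove samples, empty and rinse the waste and buffer bottles, wipe away salt deposits and protect the inlets from dust. Treat serum waste as biohazardous, and empty bleach waste before the ethanol step. Back up the data too.

When you return, refit any released clamp, prime with fresh water and then buffer, and let the temperature settle. Repeat System Check before docking a valuable chip. Spikes usually mean trapped air, so prime again with degassed buffer, while persistent drift calls for another Desorb.

Check the maintenance kit today, since missing or expired solutions can be hard to replace just before the holidays.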